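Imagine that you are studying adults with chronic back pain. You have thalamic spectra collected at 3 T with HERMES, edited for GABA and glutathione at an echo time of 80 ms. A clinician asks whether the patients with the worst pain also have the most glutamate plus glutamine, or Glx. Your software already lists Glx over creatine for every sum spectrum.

A spectroscopist would notice that long echo time, which weakens Glx. Here, adding every transient without subtracting usually yields a larger between-patient coefficient of variation than the GABA difference spectrum does, and the values may follow linewidth. So commit to the difference estimate, call it exploratory, and use the sum to test sensitivity. To rank patients, collect short-TE PRESS. Neither edited estimate reliably matches its order, and multiplication cannot reorder anyone. Other groups' experience varies, so compare SD/mean and linewidth correlations for both estimates before you look at pain scores.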